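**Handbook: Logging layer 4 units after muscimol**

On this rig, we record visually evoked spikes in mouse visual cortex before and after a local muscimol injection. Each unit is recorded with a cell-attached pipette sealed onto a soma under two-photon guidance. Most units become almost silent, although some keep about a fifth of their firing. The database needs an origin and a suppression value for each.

1. **Check how the unit was recorded.** Origin is uncertain on extracellular probes, which also detect thalamic axons. Cortical muscimol may suppress those axons by some 80%, making them easy to mistake for local cells. Labs report mixed results on this, so probe users should check it using the slow, broad second waveform peak and thalamic silencing. Here, the spikes come from a visible cortical cell body, so that ambiguity is absent.

2. **Enter the unit as cortical.** The seal on the soma establishes its origin, and neither axon screening nor a thalamic injection is needed.

3. **Confirm that the seal and spike shape held steady.** Losing the cell can mimic a drug effect, so exclude unstable recordings.

4. **Calculate percent suppression as 100 × (1 − rate after / rate before).** Use matching stimulus blocks so that visual drive is comparable.

5. **Log continued firing as incomplete suppression.** A soma that retains a fifth of its rate is still a local neuron. Note the elapsed time and distance from the injection, because both affect drug exposure.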